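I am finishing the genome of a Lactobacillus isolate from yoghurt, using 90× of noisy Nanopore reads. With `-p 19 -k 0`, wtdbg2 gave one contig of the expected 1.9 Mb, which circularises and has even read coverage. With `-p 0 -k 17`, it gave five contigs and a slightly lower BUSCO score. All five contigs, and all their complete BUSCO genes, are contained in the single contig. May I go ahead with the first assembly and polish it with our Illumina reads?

Yes, carry on with the single contig. Runs seeded with ordinary and homopolymer-compressed k-mers deserve merging when the weaker one recovers genes the stronger one lacks or reaches across its breaks. Here, everything in the five-contig run is already in your closed chromosome, down to the individual BUSCO genes, and no break remains to be bridged. Picking the better run loses nothing. Trim any overlap at the ends, polish with Racon and then Pilon, and check the finished sequence against your Illumina k-mers before annotating it.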